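An absorbance peak near 412 nm announces that a TANGO2-family protein has bound heme. With oxidised heme, that peak can take over four hours to emerge, possibly because the protein favours the reduced form. Anyone scanning within the first hour may conclude that it cannot bind.

Reactive bone ceramics can also look inert at first. Red blood cells survive a short exposure but may rupture overnight, perhaps as the surrounding liquid changes. In both settings, the observer's stopping time gets recorded as a property of the sample.

**Worked case**

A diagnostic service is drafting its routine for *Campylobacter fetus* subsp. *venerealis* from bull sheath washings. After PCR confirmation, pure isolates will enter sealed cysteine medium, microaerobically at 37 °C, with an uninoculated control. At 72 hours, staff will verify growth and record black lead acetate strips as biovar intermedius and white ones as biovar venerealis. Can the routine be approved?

The final step assumes that whatever can react will already have done so, which misfiles anything gradual. H₂S must build up to mark the strip, as bound heme or cell damage must before it registers. Some intermedius isolates will thus be certified as venerealis.

The routine needs amending, since the standard reading misses about one intermedius in five. Staff should hold 72-hour negatives open and reread at five days, when most of these become positive. Waiting longer still is untested, so strips that remain white should prompt L-cysteine transporter PCR, giving 714 bp for intermedius or 310 bp for venerealis. Each report should state the method and incubation time.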